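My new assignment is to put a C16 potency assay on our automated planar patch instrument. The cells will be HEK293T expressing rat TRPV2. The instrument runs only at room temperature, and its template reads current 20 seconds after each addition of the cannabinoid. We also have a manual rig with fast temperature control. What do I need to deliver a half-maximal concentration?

I must heat each cell once to about 60 °C without agonist, then record at 42 °C. In these cells, rat TRPV2 gives small C16 currents without that priming, and even primed currents keep growing for minutes at 25 °C. Automating the additions gives me no reason to trust a 20-second reading. I need confirmed plateaus at 10, 30, 60 and 100 µM, minus the warm baseline, for a Hill fit of apparent potency. The planar instrument cannot supply the heat, so I will book the manual rig.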